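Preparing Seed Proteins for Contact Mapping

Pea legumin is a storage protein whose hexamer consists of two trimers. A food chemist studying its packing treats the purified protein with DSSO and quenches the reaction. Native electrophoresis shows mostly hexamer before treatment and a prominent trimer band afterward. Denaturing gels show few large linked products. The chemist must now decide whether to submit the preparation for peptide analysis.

Base this decision on size-exclusion chromatography, because a modified complex that holds together in buffer can separate inside a gel. Pass similar concentrations of treated and untreated legumin through one column in physiological buffer, using a resin that separates trimers, hexamers and dodecamers. Digest well-resolved material eluting with the control hexamer, and reject the preparation only if that yield is inadequate. Scarce links between trimers may simply reflect a contact with few suitable lysines. How often native gels mislead in this way is unknown, so test each new protein.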